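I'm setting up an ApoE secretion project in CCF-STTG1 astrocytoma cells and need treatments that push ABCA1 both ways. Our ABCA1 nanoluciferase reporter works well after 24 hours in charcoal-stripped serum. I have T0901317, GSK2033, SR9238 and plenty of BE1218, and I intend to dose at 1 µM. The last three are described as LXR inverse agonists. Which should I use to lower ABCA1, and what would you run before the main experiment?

Most people would reach for the plentiful BE1218, assuming that related inverse agonists are interchangeable. That could raise ABCA1. In astrocytoma cells BE1218 can partially activate the reporter, while GSK2033 and SR9238 suppress it, since close analogues can favour different coregulator complexes. Treat BE1218 provisionally as an intermediate inducer. The evidence is slim and conflicts with earlier reports, so check it this way.

1. Run all four as dilution series down from 1 µM, with vehicle, in your stripped medium. Higher SR9238 concentrations can activate nanoluciferase spuriously. Confirm that T0901317 reaches its plateau.
2. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). This decides your groups: at your working concentration, positive means inducer and negative means suppressor. Leave differences within replicate error unranked.
3. Corroborate with SRC1 coactivator recruitment by TR-FRET, giving LXRβ more weight than LXRα. Full recruitment can still mean partial induction. Retest non-recruiters against 3 µM 24-hydroxycholesterol.
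4. Confirm endogenous ABCA1 transcripts and viability, then take a verified suppressor into the ApoE work.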